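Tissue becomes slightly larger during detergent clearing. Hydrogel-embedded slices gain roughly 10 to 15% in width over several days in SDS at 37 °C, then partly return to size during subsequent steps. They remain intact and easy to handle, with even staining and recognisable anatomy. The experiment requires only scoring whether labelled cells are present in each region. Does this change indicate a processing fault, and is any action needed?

No, this is normal for hydrogel-embedded tissue, and you do not need to change anything. As SDS removes lipids, the tissue and gel take up water and swell. They then typically shrink back partway during washing and refractive index matching. A gain of 10 to 15% in width is unremarkable, and intact slices with even staining and recognisable anatomy show that the process is working.

The size change also has no real bearing on your readout. Modest swelling moves cells slightly further apart but leaves them in the same anatomical regions, so presence or absence can be scored without a correction factor. Identify the regions by their landmarks rather than by fixed distances, and scale any atlas overlay to fit the slice. Size would only need accounting for if you later wanted absolute distances, volumes or cell densities.

Carry on with the same protocol, and let the slices equilibrate fully in the imaging medium before mounting so that they do not drift during acquisition. Choose a spacer that fits their final thickness, which may be a little more than the thickness you cut.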